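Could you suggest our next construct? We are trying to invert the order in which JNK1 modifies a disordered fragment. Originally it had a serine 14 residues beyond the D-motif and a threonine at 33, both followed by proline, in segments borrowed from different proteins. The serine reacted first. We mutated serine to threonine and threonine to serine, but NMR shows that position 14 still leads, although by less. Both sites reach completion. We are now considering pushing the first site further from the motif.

Your segments came from different proteins, so their flanks differ, and those flanks stayed put when you exchanged the acceptors. JNK1 favours serine, but good flanks can keep a threonine ahead. That is a likelier explanation than proximity, which matters little across roughly 13 to 43 residues downstream.

I would proceed as follows.

1. Leave the spacing alone. Avoid delaying a site by moving it upstream, where it may never finish.

2. Copy the flanks of position 14 around position 33. Build one version with serine at 14 and threonine at 33, and another with those acceptors exchanged.

3. As a fallback, exchange the original segments whole, placing the fast serine and its flanks at 33.

4. Reassign peaks using single alanine mutants, fit p(t) = 1 − exp(−kt), and calculate r = k_fast/k_slow for every construct. With the early site at 90%, the late one will be at 1 − 0.1^(1/r).

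Reversal with matched flanks is an inference drawn mainly from one scaffold, and other groups' results are mixed. Check in replicate runs that the lead really follows the serine.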